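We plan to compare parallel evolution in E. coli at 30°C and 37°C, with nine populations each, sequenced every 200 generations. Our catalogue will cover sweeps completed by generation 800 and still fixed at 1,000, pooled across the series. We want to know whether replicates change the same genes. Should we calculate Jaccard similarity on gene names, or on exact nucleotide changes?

Best answer: A ratio built from a pooled series is worth inspecting, because it can respond to how much clutter each group accumulates. With lists of everything ever detected, private mutations seen in a single sample inflate the denominator, and the temperature producing more would appear less repeatable.

But such mutations have to get onto the lists first. Every entry in yours will be present at generations 800 and 1,000, so there are none.

Use the ordinary gene-level index, since exact matching would miss different mutations in the same gene. Divide shared genes by total distinct genes for each pair, average within temperatures, and test the difference by permuting population labels.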